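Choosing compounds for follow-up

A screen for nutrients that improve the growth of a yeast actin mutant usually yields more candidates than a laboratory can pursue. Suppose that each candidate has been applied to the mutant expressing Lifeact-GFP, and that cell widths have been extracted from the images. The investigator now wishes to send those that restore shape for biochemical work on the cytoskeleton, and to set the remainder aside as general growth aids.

No candidate should be set aside on these images alone. Lifeact can itself partly correct mutant shape, leaving an effective compound little to improve. First measure calcofluor-stained wild type and mutant, each with and without reporter and compound. For each biological replicate, calculate rescue as untreated minus treated width. Subtract rescue with the reporter from rescue without it, and give a confidence interval. If the reporter changes either the untreated width or the response, choose compounds using untagged cells. Evidence for such masking comes from one mutant, so it must be tested in each new strain.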